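Disabling something often just slows it, and given enough rounds of multiplication, slow will do. I've been reading about a Toxoplasma strain that won't grow in culture without added uracil. It can nevertheless multiply in immunodeficient mice and kill them, with its defect intact, probably by living on traces of the host's uracil. The label "non-replicating" hides a small rate that compounds.

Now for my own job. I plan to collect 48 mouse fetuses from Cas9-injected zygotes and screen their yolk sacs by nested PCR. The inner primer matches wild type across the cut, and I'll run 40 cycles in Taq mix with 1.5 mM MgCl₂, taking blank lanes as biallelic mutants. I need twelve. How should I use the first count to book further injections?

That count assumes that a small defect stops copying altogether. As with the parasite, it may only slow it. An indel under the primer is my handicap, Taq's occasional extension of a mismatch is my trace of uracil, and forty cycles give the product time to build up. True biallelic mutants could show bands, and I'd book injections to replace fetuses I already had.

So the booking waits. Small indels can amplify at 1.5 mM MgCl₂, and since labs disagree on whether hotter annealing cures this, I'll test both temperature and magnesium on wild type and known mutants, including a one-base indel. Alongside an annealing gradient, I'll try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, holding dNTPs at 200 µM. I'll work just above where wild type disappears, probably at 0.8–1.0 mM, provided it amplifies in three repeats and mutants stay blank. Then I'll sequence the fetuses that give only a first-round product, and book from that count.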